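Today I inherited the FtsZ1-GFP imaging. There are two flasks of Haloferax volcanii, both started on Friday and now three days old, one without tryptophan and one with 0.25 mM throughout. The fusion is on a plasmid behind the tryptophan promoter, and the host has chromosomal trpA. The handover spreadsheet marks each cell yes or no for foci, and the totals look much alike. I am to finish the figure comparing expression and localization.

A yes in that spreadsheet tells me little about amount. FtsZ1 assembles, so even the little that leaks in stationary phase probably makes a spot. If I call the flasks equivalent, I could overrate the uninduced foci about tenfold. I need to see whether they are multiple, small and dim, while induced cells hold one bright lump.

I'll reimage both at one unsaturated exposure and record spot number, size and intensity, keeping rings separate. For each cell I'll subtract background from the mean pixel value, then plot on a log axis beside plasmid-free cells. The figure gets a shared display range, plus a labelled uninduced panel with its maximum near a tenth of the induced maximum above background.

I also can't treat the induced flask as normal localization. I'll dilute both, keeping their treatments, and look at 0, 6, 12 and 18 hours. Leaked spots should yield to rings and be gone by about 12 hours. If single bright foci linger, I'll suspect aggregates and induce less. That diagnosis lacks biochemical proof, and the tenfold figure is only a rough guide, so I'll report my own ratio.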